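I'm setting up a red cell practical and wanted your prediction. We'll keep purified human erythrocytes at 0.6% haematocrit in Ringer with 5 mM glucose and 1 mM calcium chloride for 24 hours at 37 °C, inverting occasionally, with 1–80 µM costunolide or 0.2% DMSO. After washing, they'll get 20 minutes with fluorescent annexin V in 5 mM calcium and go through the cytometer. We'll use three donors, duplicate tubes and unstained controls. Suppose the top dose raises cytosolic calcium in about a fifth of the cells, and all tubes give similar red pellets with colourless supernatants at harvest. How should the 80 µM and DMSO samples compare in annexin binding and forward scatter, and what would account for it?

Let's follow the calcium first. Costunolide is a thiol-reactive lactone that can deplete glutathione and stress red cells, and we're given that cytosolic calcium rises in about a fifth of them. Calcium activates the scramblase and inhibits the flippase, exposing phosphatidylserine for annexin V to bind. It also opens the Gardos potassium channel. In low-potassium Ringer, potassium leaves, chloride and water follow, and the cells shrink, which normally lowers forward scatter.

Could we be looking at membrane rupture instead? Annexin can enter broken cells, and ghosts scatter less light, so haemolysis could mimic both changes. But at 0.6% haematocrit we have roughly 2 g/L of haemoglobin available, and lysis of anything near a fifth of the cells would make the supernatant plainly red. Colourless supernatants and similar pellets leave room for only a little lysis.

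Could the incubation itself push the controls into the same state? So few cells should consume only roughly 0.3 mM of our 5 mM glucose in a day, so starvation is unlikely. The 5 mM calcium during staining is brief and shared by both groups, and healthy red cells readily keep it out. Neither should hide the difference.

So we should see clearly more annexin-positive cells at 80 µM, roughly on the order of the fifth with raised calcium, against a few percent or less with DMSO. The two fractions needn't match exactly, because calcium and scrambling have different thresholds and timing. Forward scatter should be lower, most clearly as a shrunken subpopulation overlapping the annexin-positive cells, with a more modest shift in the overall mean. We'd read that as eryptosis, with calcium-driven phospholipid scrambling and loss of potassium chloride and water from cells whose membranes remain largely intact.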